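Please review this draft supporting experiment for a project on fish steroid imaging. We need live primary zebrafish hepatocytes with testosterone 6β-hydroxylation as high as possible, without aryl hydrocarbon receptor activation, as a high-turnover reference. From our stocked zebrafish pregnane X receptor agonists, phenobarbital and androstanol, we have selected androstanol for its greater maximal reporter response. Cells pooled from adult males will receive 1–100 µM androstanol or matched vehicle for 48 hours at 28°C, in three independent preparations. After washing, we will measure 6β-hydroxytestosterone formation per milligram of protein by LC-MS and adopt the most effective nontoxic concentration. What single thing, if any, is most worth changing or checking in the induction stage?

Your reference needs high enzyme activity in living cells, whereas androstanol was chosen for a transcriptional response, so the question is where those two could diverge. Forty-eight hours at 28°C is reasonable for CYP3A induction in zebrafish cells. Pooled males, matched vehicle and three preparations deal with sex, solvent and preparation effects, and your toxicity criterion covers damage at the top doses. Androstanol also lacks the planar aromatic structure typical of aryl hydrocarbon receptor agonists, so I see little concern there.

The more troublesome point is that androstanol is a lipophilic steroid closely related to your substrate. After two days at up to 100 µM, it will have partitioned into membranes and lipid droplets, from which washing may remove it poorly. What remains could compete with testosterone at the enzymes you have just induced. The cells might then contain more CYP3A yet make only modestly more 6β-hydroxytestosterone, or even less. A reporter would miss this, and the specificity of LC-MS does not help when product formation is itself suppressed.

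I am inferring that inhibition from structure and from the steroid preference of CYP3A enzymes, and I do not know its strength in zebrafish. Your concentration series might reveal severe inhibition as a downturn, but partial inhibition could give a perfectly respectable plateau above vehicle. You would adopt the best androstanol concentration without learning that your other stocked agonist gave higher turnover. Phenobarbital is nonsteroidal, much more water-soluble and easier to wash out, so it could win despite its weaker reporter response.

The risk most worth removing is therefore the early commitment to androstanol. Add a phenobarbital concentration series, over its own effective range, to the same three preparations with the same wash, and choose the inducer by measured 6β-hydroxylation in the live cells.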